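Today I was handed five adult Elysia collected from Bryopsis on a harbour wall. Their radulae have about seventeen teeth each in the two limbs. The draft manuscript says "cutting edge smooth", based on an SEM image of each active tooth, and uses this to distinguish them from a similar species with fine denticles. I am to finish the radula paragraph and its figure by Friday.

So far we know about one tooth in seventeen. Adding three neighbours would only bring me to roughly a quarter. I'm tempted to ignore the descending limb as worn, but old teeth there can be denticulate even when the active tooth is smooth.

The stubs must go back into the SEM. With each radula side-on, I'll make an overview, number from the active tooth and trace every visible, fully formed edge up the ascending limb and down the entire descending limb. My sheet needs position, damage and state, with unscorable for anything masked, soiled or broken. I'll tilt before writing smooth, then total denticulate against scorable teeth per limb and animal.

If I find no denticles, "smooth" stays, with coverage and resolution added. If both states appear, the paragraph becomes "smooth or finely denticulate within one radula", and the figure shows two numbered teeth. The diagnosis would then need other anatomy and DNA. Wear is an untested explanation, so I'll compare all five animals and leave any scattered pattern unexplained.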